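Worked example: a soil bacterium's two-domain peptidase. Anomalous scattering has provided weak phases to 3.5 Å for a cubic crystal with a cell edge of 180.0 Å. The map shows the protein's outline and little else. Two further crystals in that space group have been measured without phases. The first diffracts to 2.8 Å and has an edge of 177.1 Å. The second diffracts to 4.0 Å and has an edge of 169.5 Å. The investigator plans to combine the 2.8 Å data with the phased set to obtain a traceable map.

The best-diffracting crystal here also has the closest cell, with an edge only 1.6% shorter than that of the phased crystal. Resolution is a poor guide to choosing an averaging partner when it comes with heavy shrinkage, because domains may then move so that no single operator superimposes them. In that situation one starts with a closer cell and reaches the better data later, by molecular replacement with each domain's density. In this example, only the 4.0 Å crystal has shrunk by nearly 6%, and nothing requires its use.

The investigator's plan is therefore sound. Improve the starting map by density modification, place tentative helices and draw a mask around them. Index both sets consistently, and give the averaging program the partner's amplitudes and sigmas. Refine the operator from near identity, then extend the phases in small steps towards 2.8 Å. A cell difference of this size can supply useful independent information. Once both domains show connected density, build directly into the map and monitor Rfree.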